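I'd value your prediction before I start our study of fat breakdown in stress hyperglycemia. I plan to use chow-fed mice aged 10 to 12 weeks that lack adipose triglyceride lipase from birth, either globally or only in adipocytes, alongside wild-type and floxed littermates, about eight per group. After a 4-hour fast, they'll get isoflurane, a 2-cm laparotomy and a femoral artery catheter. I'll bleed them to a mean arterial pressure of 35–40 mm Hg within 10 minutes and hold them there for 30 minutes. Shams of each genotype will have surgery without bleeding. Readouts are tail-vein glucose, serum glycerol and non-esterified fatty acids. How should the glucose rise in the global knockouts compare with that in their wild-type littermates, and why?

Let's imagine that the knockouts show little glycerol, fatty acid or glucose response, the shams look fine, and we conclude that acute lipolysis drives stress hyperglycemia. Where could we have gone wrong?

Working backwards, glucose released within 40 minutes of bleeding comes largely from liver glycogen, mobilized by catecholamines and glucagon. Mice that have never been able to mobilize fat properly burn extra carbohydrate and drain that store unusually quickly. Four hours without food is modest for a wild-type mouse but substantial for these animals. Shams won't reveal how much reserve remains, because we never demand the same surge from them.

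Is the shortfall large enough? As a rough estimate, raising glucose by 10 mM across 5 mL of extracellular fluid takes 9 mg, before allowing for ongoing consumption. A normal liver can hold a few tens of milligrams of glycogen, while a depleted one may hold only a few. That could account for most of the genotype difference.

We also have the heart to consider. By 10 to 12 weeks, global knockouts have marked cardiac fat accumulation and declining function. They may reach the target pressure with less blood removed, or die during the hold, so we should record shed volume. The adipocyte-only mice avoid this problem but share the reliance on glycogen.

We should expect a much smaller glucose rise in the global knockouts, probably from a lower baseline and possibly with a late fall. Depleted glycogen is likely to be a major reason, so the result cannot by itself show that lipolysis during hemorrhage drives the rise. To separate the explanations, we should measure liver glycogen in parallel mice at the end of the fast, compare fed or glycogen-matched groups, and give wild-type mice an acute inhibitor such as atglistatin shortly before bleeding, while their stores are intact.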